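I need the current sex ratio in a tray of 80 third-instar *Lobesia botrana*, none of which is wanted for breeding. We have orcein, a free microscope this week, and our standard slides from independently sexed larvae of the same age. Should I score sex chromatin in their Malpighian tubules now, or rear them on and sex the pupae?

Whenever an empty-looking nucleus decides an animal's category, I ask whether the marker could have faded at that age. It can in your species: in the highly polyploid nuclei of fifth instars, the W body is tiny or absent, and females can pass for males.

Your larvae haven't reached that state. Third instars have oval nuclei of lower ploidy, in which the female body is clear. Waiting for pupae would cost time, and deaths along the way could change the ratio.

Score them now. Fix briefly in Carnoy, stain with 1.5% lactic acetic orcein, and read many nuclei against your standards, calling a consistent body female and its absence male.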